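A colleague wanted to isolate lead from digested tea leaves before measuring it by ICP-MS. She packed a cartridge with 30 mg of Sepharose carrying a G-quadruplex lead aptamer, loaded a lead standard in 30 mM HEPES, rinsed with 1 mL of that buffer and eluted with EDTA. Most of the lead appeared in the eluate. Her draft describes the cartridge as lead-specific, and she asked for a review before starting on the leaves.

Replace the HEPES with 5 mM MgCl₂ alone for conditioning, loading and washing. In dilute buffer, the DNA backbone and support hold divalent metals whatever the sequence, so unrelated DNA could have given the same recovery. The medium has to suppress this background. Magnesium probably does so by occupying nonspecific sites, although that is unproven.

Repeat the work as follows, with a poly-T cartridge alongside. A scrambled aptamer is a poor control because it keeps adjacent guanines.

1. Dissolve magnesium chloride hexahydrate at 1.02 g/L, adjust to pH 6.0 and chill to 4 °C. Condition each cartridge with 5 mL.
2. Load 1 mL of the cold medium containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. Check the pH after adding acidic standards, since nothing buffers it.
3. Wash with 5 mL of cold medium. A 1 mL rinse distinguishes aptamer from control less well.
4. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, stopping the flow for seven minutes each time because release is slow.
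5. Measure every metal in the flow-through, wash and eluate. Percentage recovery is 100 × concentration × fraction volume / mass loaded.

Expect the aptamer eluate to contain about 80% of the lead and under 15% of each other metal, while the control yields about 10% of the lead. If the control holds much more, extend the wash or reconsider the medium. Then raise the load until recovery falls to find the capacity, usually a few hundred nanograms.

Bring the tea digests into the same medium and retest both cartridges, because extra salts can restore background binding even with magnesium present. Copper from the leaves will still elute with lead. The effect of loading and washing without cooling is unmeasured, so compare fractions at both temperatures before trying it.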